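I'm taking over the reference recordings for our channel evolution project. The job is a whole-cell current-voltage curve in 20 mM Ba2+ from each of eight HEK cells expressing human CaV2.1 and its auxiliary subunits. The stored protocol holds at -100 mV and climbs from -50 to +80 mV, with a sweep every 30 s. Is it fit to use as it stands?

Voltage and sweep number increase together, so any loss carried over between measurements would be written into the shape of the curve. Ba2+ brings Trichoplax CaV2 to mind, since its Ba2+ currents wane with each pulse, even after 60 s rests, and the late steps read low. No one knows the cause, but 50 ms at -200 mV just before each test stops it.

That trouble takes a susceptible channel, though, and mine is human CaV2.1. Ordinary Ba2+ steps are standard for it, and the same prepulse is known to make no difference to its currents in either Ba2+ or Ca2+. I have nothing to correct. I'll load the stored protocol, compensate series resistance as always, and record the eight cells.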